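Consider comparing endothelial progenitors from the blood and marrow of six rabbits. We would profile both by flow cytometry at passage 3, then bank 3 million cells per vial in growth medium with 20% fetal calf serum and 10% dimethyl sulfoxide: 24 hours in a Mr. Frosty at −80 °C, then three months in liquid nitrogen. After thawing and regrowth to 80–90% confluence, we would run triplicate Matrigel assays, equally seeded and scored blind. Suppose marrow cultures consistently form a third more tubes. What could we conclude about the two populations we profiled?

We could conclude that the marrow-derived population has the greater capacity to form tubes in vitro, by about a third under these culture conditions. The comparison is paired within six rabbits, seeding is equal and scoring is blind, so a consistent difference is persuasive. We would average each set of triplicates and treat the rabbit as the unit of analysis.

Because we profile before banking and assay afterwards, we might ask whether freezing leaves us with different cells. To create this result, it would have to impair the blood-derived cells lastingly and selectively, animal after animal. That is unlikely here. Cooling at roughly 1 °C per minute in 10% dimethyl sulfoxide is routine for endothelial cultures, very little changes during three months in liquid nitrogen, and both populations receive the same treatment. Thawing injury mostly plays out over the first day or two, and regrowth to 80–90% confluence allows recovery before we test anything. We can therefore reasonably attribute the difference in tube formation to the two populations we characterised at passage 3.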